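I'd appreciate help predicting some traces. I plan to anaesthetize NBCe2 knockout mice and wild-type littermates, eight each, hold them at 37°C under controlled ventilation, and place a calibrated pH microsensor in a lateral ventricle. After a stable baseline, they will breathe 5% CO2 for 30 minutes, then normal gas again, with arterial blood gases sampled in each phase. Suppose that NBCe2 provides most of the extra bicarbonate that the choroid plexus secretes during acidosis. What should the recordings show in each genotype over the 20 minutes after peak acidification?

CO2 enters the CSF much faster than bicarbonate can be added, so acidification comes first. With ventilation fixed, 5% CO2 should raise PCO2 from roughly 35–40 to 60–70 mmHg. At constant bicarbonate that lowers pH by about 0.2–0.25 units, somewhat less with tissue buffering. Most of the fall should occur within five to ten minutes, leaving about 20 minutes of exposure.

Is secretion fast enough to show in that window? Recovering 0.05 units requires about 12% more bicarbonate, or 3 mM. Against the whole CSF volume of roughly 35 µL, turning over in one to two hours, that looks demanding. But your sensor sits beside the plexus in only a few microlitres, where it requires roughly 10 nmol. One lateral plexus secreting roughly 0.1 µL per minute at 25 mM already delivers 50 nmol in 20 minutes. An increase of a few tens of percent could therefore register despite washout and tissue exchange. Plasma continually replenishes the supply, and renal compensation takes hours to days.

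Sensor placement could also cause a leak, bleeding or a tissue reading. To mimic your effect, though, it would have to generate a drift of several hundredths of a unit, timed to CO2 and differing by genotype. A fixed offset cancels in the slope, and a stable baseline makes such drift unlikely if you leave the probe in place.

Expect a similar rapid fall in both genotypes, perhaps slightly deeper in knockouts. Over the next 20 minutes, wild-type pH should climb partway back, by very roughly 0.03–0.1 units, while knockout pH stays nearly flat or recovers much more slowly. With comparable arterial PCO2 and bicarbonate, that difference in slope reflects the NBCe2 contribution. On normal gas both should rebound, with wild types possibly overshooting baseline briefly.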